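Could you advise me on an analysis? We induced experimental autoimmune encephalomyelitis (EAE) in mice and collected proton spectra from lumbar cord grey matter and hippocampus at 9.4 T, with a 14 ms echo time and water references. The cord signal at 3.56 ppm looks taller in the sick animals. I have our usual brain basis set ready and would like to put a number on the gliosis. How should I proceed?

Add glycine to that basis before fitting anything. This neurotransmitter is abundant in lumbar grey matter and appears to supply most of the 3.56 ppm signal there. A basis without it can credit its signal to myo-inositol, which you would then read as gliosis.

Discard spectra with water linewidths above about 28 Hz. Simulate both metabolites for your sequence, and fit out to 4.2 ppm so that myo-inositol's 4.06 ppm resonance constrains its estimate. Then remove glycine and compare residuals at 3.45–3.65 ppm. The cord fit should clearly worsen while the hippocampal fit barely changes. Phantoms and a few scans at 30 ms, where myo-inositol is suppressed but glycine persists, will test the assignment further.

Keep estimates with Cramér-Rao bounds up to about 15%, and list how many mice pass per group. Myo-inositol may mostly fail, in which case its change is undetermined. Check that creatine is stable against water before comparing ratios.

Your taller peak is more plausibly glycine, reflecting altered amino acid metabolism during inflammation. To quantify gliosis, stain the cords for astrocytes and microglia.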